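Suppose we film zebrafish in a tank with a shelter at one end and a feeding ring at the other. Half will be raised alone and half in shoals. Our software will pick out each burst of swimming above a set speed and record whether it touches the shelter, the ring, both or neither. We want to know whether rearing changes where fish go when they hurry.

Those records locate fast swimming, but they can miss where a fish started and finished. In rats learning platform avoidance, including one more second at each end of a dart can make a large group difference in zone labels undetectable and bring out others. For fish, we need to check. Label each burst alone, then with 0.5, 1 and 2 seconds added on each side. Compare zone shares and the rearing effect every time. If your conclusions hold, report that stability without claiming destinations. If any changes, report it for every window.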